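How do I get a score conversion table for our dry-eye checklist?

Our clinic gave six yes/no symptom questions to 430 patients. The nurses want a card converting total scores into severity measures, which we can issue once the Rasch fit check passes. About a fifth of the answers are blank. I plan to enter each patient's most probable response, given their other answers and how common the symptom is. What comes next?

Answers that follow a Rasch model scatter randomly around their probabilities, and the fit test expects that scatter. Entering the most probable response removes it, and refitting won't restore it. A sound checklist could fail much of the time, even with purely accidental blanks, costing you the card.

Leave the gaps, and base your fit check and card on marginal maximum likelihood using every recorded answer. False rejections then stay much nearer nominal. If you need filled cells, draw "yes" with probability 1/(1 + exp(δ − θ)), where δ is item difficulty and θ is patient severity.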